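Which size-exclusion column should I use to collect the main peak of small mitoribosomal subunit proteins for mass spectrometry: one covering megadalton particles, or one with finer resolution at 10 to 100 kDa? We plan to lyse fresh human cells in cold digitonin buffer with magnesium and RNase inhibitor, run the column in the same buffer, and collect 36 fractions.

Best answer: Many people would worry about ribosomal RNA degrading, but you already have cold buffer and an inhibitor.

The choice depends on whether a particle stays whole during extraction, which can pull off parts as well as open cells. That takes conditions strong enough to break the contacts holding it together. SDS does so: even after 6% formaldehyde for 30 minutes, these matrix proteins emerge as monomers, probably because they are insufficiently crosslinked. Assembled size is then a poor guide.

Your buffer contains no denaturant, though, so nothing depends on crosslinks, and these proteins co-elute in native extracts. Take the megadalton column, calibrate it in your running buffer, and collect around the assembled particle's position as usual.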